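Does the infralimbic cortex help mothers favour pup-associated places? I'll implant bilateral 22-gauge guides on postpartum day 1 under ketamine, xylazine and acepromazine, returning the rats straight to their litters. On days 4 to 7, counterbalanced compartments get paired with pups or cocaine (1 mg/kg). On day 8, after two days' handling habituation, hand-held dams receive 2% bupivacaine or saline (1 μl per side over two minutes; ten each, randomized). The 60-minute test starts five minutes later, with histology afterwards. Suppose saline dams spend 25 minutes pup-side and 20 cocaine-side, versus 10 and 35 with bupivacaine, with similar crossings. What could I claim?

I'll start with where the time goes. Both groups spend 45 minutes in the two conditioned compartments, leaving 15 elsewhere, but the pup side's share falls from about 56% to 22%. With similar crossings, that looks like a change in choice, and sedation or immobility would explain it poorly.

Could surgery just after birth, restraint or the infusion itself have altered the mothers' preferences? They could affect maternal behaviour somewhat, but both randomized groups have the same anaesthetic, implants, handling and fluid volume, and conditioning ends before their treatments differ. To explain the result, those procedures would have to move 15 minutes in the bupivacaine group alone. I see no reason for that, although they might influence the baseline that both groups share.

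I also wonder how local the block is. A microlitre could spread roughly a millimetre, reaching adjacent prelimbic or dorsal peduncular cortex, and bupivacaine silences passing fibres as well as local neurons. With tips confirmed in infralimbic cortex, the strongest effect should be there. That modestly limits my anatomical wording, and I would need neighbouring-site infusions to claim that the role is unique to this area.

Finally, I have to remember that the two options compete for time. A weaker pull from pup cues and a stronger pull from cocaine cues could both give this pattern. That matters for the mechanism, but either way the intact region is tilting the choice towards pups, which is the question being asked.

Given good placements, I would claim that activity in the infralimbic region helps early postpartum mothers favour a pup-associated place over a cocaine-associated one, since inactivation shifts their choice towards cocaine without a gross change in movement. This concerns expression of an already learned, relative preference. It does not establish a role in learning the association or in caring for pups.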